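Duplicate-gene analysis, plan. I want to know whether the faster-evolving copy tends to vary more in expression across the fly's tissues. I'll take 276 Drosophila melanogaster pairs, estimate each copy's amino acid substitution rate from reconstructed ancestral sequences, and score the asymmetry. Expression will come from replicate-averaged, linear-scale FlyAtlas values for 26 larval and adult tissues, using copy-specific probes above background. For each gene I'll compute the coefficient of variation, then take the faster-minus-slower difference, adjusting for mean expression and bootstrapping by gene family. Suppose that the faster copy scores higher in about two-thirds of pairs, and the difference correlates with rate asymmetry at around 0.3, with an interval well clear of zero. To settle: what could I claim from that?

Let's ask what our score responds to. The array reports hybridisation, and the coefficient of variation measures how unevenly that signal is spread across tissues. Multiplying a probe's signal by a constant leaves it unchanged, so simple differences in probe efficiency cancel. If rate had nothing to do with unevenness, we would expect the faster copy to win about half the time, with a correlation near zero.

Could weak expression fake the pattern? Faster copies are often less expressed, and noise can inflate their coefficients. But we have averaged replicates, required signal above background and adjusted for the mean. Leftover noise would have to rival real tissue differences, which are often manyfold, and that seems unlikely. Background and residual cross-hybridisation would tend to flatten profiles.

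Could our choice of summary create it? On a linear scale, the coefficient emphasises strong peaks, such as expression concentrated in testis, but that is real variation of the kind we asked about. Entropy or tau would reorder some pairs, yet both respond to the same concentration of expression. Erasing our result would take a systematic reversal in roughly 45 pairs, so a change in strength is much likelier than a change in direction.

We could claim that, among these pairs, the faster-evolving copy tends to be less uniformly expressed across the 26 tissues, as measured by the coefficient of variation, and that greater rate asymmetry goes with a modestly larger difference after adjusting for mean expression. This association does not tell us which change came first or whether selection drove it.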